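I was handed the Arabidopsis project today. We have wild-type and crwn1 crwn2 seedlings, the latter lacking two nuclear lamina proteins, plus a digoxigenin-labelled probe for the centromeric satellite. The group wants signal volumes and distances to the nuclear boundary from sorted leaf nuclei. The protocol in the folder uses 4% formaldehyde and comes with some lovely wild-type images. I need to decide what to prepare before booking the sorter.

A FISH signal depends on how the nucleus was fixed, and the same fixation can affect two genotypes differently. Formaldehyde that suits wild type can hide even an abundant repeat in a lamina mutant. Those lovely images therefore do not validate the protocol for my double mutant.

The 0.1% starting point for Marchantia NMCP knockouts rests on qualitative evidence for one repeat, so Arabidopsis needs its own pilot. I will fix both genotypes at 0.1%, 0.3% and 1%, each for thirty minutes under vacuum at the same temperature. I will select intact nuclei by DAPI first, then count how many have signal, including diffuse signal. I want one concentration with high, comparable detection and good outlines.

If the mutant stays blank, I will check for the target on spreads fixed in 3:1 ethanol and acetic acid. I also need wild-type chromocentres to look normal, and nuclear size and shape to survive hybridization in both lines. Only then will I measure identically fixed samples, with detection rates in the same table.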